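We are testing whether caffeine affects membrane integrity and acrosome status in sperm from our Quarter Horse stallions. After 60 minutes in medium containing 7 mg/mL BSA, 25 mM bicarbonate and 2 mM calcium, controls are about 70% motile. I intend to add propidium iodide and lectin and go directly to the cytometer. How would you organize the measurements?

That quick run could underestimate integrity by 20–30 points and overestimate total acrosome reaction, because swimming sperm clump in this medium and get gated out.

Instead, apply a fixable viability dye for 30 minutes, then fix in 2% paraformaldehyde before dispersal can damage membranes. Wash, give 10 minutes in 1% Triton X-100, wash again, and resuspend in Accumax. Add FITC-PSA for 10 minutes and acquire, scoring PSA-dim cells as reacted.

Integrity should roughly match or exceed separately measured total motility. If it falls well short, look for leftover clumps.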